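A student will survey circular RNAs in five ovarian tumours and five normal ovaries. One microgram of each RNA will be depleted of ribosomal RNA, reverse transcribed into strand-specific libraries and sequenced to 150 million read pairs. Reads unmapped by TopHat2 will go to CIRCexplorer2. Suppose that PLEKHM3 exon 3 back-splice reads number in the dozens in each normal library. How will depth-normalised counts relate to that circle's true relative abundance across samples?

Back-splice counting was developed largely on good-quality RNA from cultured human cells. It relies on circles surviving library preparation, on annotated splice sites, and on junction reads being recovered at a similar rate in each sample. Your ovarian material should meet these conditions. Ribosomal depletion retains circles, the usual random priming copies them, and the same PLEKHM3 junction is being compared throughout, so its particular capture and mapping biases largely cancel.

One worry is that reverse transcriptase could switch templates on linear RNA and create a false junction, especially as you have no RNase R step. To mislead you, it would have to produce dozens of reads joining precisely the annotated ends of exon 3 in each of five independent libraries. Switching tends to occur sporadically at short homologies, whereas CIRCexplorer2 requires agreement with splice sites. It is unlikely to contribute much here. RNase R resistance would be useful confirmation of circularity, but omitting that treatment from the survey avoids variable enrichment.

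Surgical tissue is also less uniform than cultured cells. Degradation, residual ribosomal RNA and insert size can change the number of useful reads per library. With comparably handled samples, these effects should be modest beside a severalfold difference, particularly if you normalise to mapped non-ribosomal reads. Normal ovary is also mostly stroma while most tumours are largely epithelial, so a true difference between tissues need not mean a change within one cell type.

I expect the depth-normalised counts to be roughly proportional to the circle's true relative abundance across samples. Counts of 25 to 50 carry sampling error of roughly 15 to 20%, so differences of twofold or more between groups should be visible if patients are reasonably consistent, while small differences will be uncertain. A few reads or none in a good tumour library would indicate low abundance, although the exact fold reduction would be imprecise.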